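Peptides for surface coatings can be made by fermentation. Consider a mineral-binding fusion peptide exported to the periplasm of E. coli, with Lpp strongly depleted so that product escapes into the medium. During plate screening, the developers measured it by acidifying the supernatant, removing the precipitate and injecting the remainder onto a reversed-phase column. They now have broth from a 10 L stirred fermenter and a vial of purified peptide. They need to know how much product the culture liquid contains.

The screening assay should not be trusted with this broth until it has been checked against a detergent-based measurement. Cells short of Lpp shed outer membrane vesicles, which probably enclose the peptide and withstand acid. HPLC can then show almost nothing in a productive culture. Success in plates is no guarantee, possibly because the extra magnesium and calcium in fermenter media stabilize vesicles. Spiking is equally uninformative, since the added peptide is already free.

Begin by pelleting the cells at each time point and saving the supernatant untreated. Do not filter, acid-precipitate or ultracentrifuge it, as these steps may discard vesicles.

Heat the supernatant in SDS sample buffer to dissolve the membranes. Load several dilutions on a 10–20% Tricine gel. Every gel needs a dilution series of purified peptide and a preinduction sample, which reveals host proteins at the same position.

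Stain with Coomassie and measure the intact band, leaving out fragments. Use only lanes within the linear range of the standards, and calculate:

Supernatant titer (g/L) = peptide in band (µg) ÷ original supernatant loaded (µL).

Multiply by the liquid volume fraction to express this per liter of broth.

Next, run HPLC on the same early, middle and late samples. Adopt it only if it agrees with the gel within replicate error throughout. Otherwise report the gel estimate, confirming a doubtful band by immunoblot or mass spectrometry. Repeat the comparison after changing medium, scale or knockdown strength, and test any alternative extraction, including urea, in the same way.

The evidence for this problem comes from one fusion peptide in one host, and enclosure remains an inference. To investigate your own culture, blot for OmpA against a control without knockdown and estimate lysis from extracellular DNA. Raised OmpA with little lysis suggests vesicles, which electron microscopy can confirm. Densitometry is less precise than HPLC, and its total may exceed what purification recovers.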